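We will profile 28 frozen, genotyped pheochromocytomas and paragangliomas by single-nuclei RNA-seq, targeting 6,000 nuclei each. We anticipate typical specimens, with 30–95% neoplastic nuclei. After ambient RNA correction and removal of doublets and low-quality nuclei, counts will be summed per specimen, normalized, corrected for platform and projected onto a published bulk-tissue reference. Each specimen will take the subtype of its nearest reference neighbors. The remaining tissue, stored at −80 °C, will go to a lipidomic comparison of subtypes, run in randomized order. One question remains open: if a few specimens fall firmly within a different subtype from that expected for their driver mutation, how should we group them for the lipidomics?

Before choosing between genotype and expression, we should ask what could put a specimen firmly in the wrong place. Ambient RNA and doublets are already handled, and 6,000 nuclei make sampling noise small. Nuclear and whole-tissue RNA differ, but we correct for platform, and a large residual bias should show across the cohort.

Then we come to what we are summing. Every retained nucleus contributes, so in our least pure specimens 70% of the nuclei behind the profile are something other than tumor. That seems a fair match to a bulk reference, but bulk clusters partly reflect composition too. Adrenal cortex can pull a tumor toward a cortical admixture group, while abundant vessels could make a kinase-driven tumor look pseudohypoxic. Such an assignment could be very firm, because the reference neighbors share the same admixture, though results differ between labs on whether pooling all nuclei really shifts a tumor's subtype.

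Would that matter for lipids? Cortex is rich in cholesteryl esters, so we could group specimens by their contaminating tissue and then report its lipids as a subtype difference. Randomizing run order would not prevent this. Yet simply reverting to genotype would hide any tumor whose cells really have an unexpected program.

We can separate these cases with the data we will already have. We sum only the neoplastic nuclei in every specimen and see whether each discordant tumor now sits with others of its genotype. Comparing within our cohort also avoids relying on a match between purified profiles and a mixed reference.

The risk that discordance reflects composition is too substantial for us to accept the original labels, so we group by the neoplastic-only profile. Specimens that rejoin their expected subtype go there, and those that remain discordant keep their tumor-cell expression subtype. Since relabeling leaves the admixed cells in the tissue, we also check that the lipid differences survive omitting the low-purity and cortex-rich specimens.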